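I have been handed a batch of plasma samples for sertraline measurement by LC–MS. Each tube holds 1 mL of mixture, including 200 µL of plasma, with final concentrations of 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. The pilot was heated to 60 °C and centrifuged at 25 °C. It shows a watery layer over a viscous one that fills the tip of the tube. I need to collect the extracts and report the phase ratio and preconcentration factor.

I should decant as usual, measure what stays behind, and then dilute it with ethanol.

What would make that wrong? At 20–30% ammonium acetate, the surfactant can settle between two aqueous layers, probably in part because salt makes the water denser. Pouring then leaves salty liquid under the extract, and that liquid has to come out by microsyringe before any measurement. My tubes contain 10%, where two layers are expected, and the pilot's viscous phase reaches right into the tip. There is nothing beneath it to withdraw.

So my bench plan is straightforward.

1. I will heat and spin the batch exactly as the pilot was treated, since the layer order depends on the conditions.
2. I will pour each aqueous layer into a labelled tube and record its volume, Vaq.
3. I will re-spin the retained phase and remove any water that drains from the walls, counting it with Vaq.
4. I will measure the surfactant volume, Vs, before adding solvent.
5. I will dilute with ethanol, mix well, and record the final volume, Vfinal.

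The phase ratio is Vs/Vaq. The theoretical preconcentration factor is Vsample/Vs, and I must say which sample volume I mean, because using the whole mixture gives a figure five times that for plasma. I will use the 200 µL of plasma. For the solution actually injected, the theoretical factor becomes 200 µL/Vfinal.

Those ratios do not tell me how much sertraline was extracted. For recovery, I will compare blank plasma spiked before extraction with blank extract spiked afterwards, and assay the decanted liquid for losses. Matrix effects need their own check against a standard in solvent.

If anyone changes the salt, surfactant, matrix, pH, or temperature, I will look at a fresh pilot. For this batch, decanting is enough.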